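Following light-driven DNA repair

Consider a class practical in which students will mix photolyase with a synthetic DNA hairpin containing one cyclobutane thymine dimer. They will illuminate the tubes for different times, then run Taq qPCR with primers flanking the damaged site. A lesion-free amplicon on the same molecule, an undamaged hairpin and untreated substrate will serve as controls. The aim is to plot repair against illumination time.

A qPCR repair assay works because a damaged template yields less product than a restored one. Its usefulness therefore depends on how firmly the lesion stops copying. Thymine glycol, an oxidized base, is a leaky obstacle in synthetic hairpin DNA. With flanking primers, some unrepaired molecules pass as repaired, and a primer reaching one nucleotide beyond that lesion separates the two populations better.

The lesion in this practical is a thymine dimer, which strongly blocks Taq. Ordinary primers suffice for it in hairpin DNA, and a rise in signal reflects removal of the block.

For each tube, subtract the reference amplicon's threshold cycle from that of the amplicon spanning the dimer. Subtract the corresponding difference for the undamaged hairpin to obtain ΔΔCt. Assuming that product doubles each cycle, the apparent repaired fraction is f = 2^(−ΔΔCt). Calling the untreated substrate's value b, the corrected fraction is (f − b)/(1 − b).

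The class should use its flanking primers as planned and plot this fraction against time under the lamp.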